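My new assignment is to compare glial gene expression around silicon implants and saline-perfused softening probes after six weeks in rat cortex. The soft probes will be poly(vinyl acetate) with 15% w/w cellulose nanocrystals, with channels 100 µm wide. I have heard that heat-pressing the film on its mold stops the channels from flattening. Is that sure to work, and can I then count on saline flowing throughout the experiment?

For soaking and bonding, yes. Pressing the dried film on its mold, between PTFE sheets at 90 °C for one hour, preserves the channels. If I only cast them, I will lose half to three quarters of their depth. Pressing also stiffens the dry film, which is probably why it helps.

For six weeks in cortex at this width, no. Some pressed 100 µm channels collapse there even after passing an air test. The roof might stick to the floor, or the material might creep or swell, but the cause is unsettled. I could end up attributing gene expression to perfusion that had stopped.

Pressed 50 µm channels survive bonding, and osmotic pumps connected to them discharge the expected six-week volume on average. I will still check each pump's residual volume.

About four in ten devices will fail, so I need spares. I will build pressed 50 µm probes with two angled side outlets, and implant those that bubble only at the outlets underwater, with air at 100 µL/h from a 3 mL syringe and under 1000 g of force.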